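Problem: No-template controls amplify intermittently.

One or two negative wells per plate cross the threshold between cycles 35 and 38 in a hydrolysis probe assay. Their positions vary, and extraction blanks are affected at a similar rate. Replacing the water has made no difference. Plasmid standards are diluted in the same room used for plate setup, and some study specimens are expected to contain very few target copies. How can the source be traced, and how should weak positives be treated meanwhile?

The likeliest source is plasmid from diluting standards in the setup room. Similar rates in extraction blanks and no-template controls point to setup or a shared PCR reagent. Amplicon carryover comes next, then a trace in the primers, probe or master mix. Probe degradation is less likely and usually gives drift rather than an exponential curve.

To trace it:

1. Inspect the raw curves, then run positive wells on a gel in another room to confirm the product size.
2. Test blanks and swabs of pipettes, racks and benches with an assay spanning the vector and insert junction. A positive implicates plasmid, while repeated target-only signals suggest amplicon or native template. Use many replicates, and test the original blank extracts, since amplified wells won't be informative.
3. Compare current and unopened reagents in both the usual room and a clean one, with about 90 negatives per condition because the rate is low. Positives that follow the room implicate the environment or equipment. If they follow the reagents, discard those working stocks.
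4. Move standard dilution elsewhere now, with dedicated pipettes, coats and filter tips. Add standards last, after sealing specimen wells. Clean with fresh 10% household bleach for ten minutes, then rinse with water.
5. If it persists, replace the oligos or move to a target outside the cloned insert. A dUTP/UNG mix helps against future amplicon carryover, but not plasmid.

Meanwhile, treat specimens at about Cq 32 or later as provisional, which allows a tenfold margin over the earliest blank. Re-extract them and test in triplicate with at least eight scattered negatives. Call them positive if at least two replicates amplify and the controls are clean, ideally confirming with a second target absent from the plasmid. Report the rest as indeterminate, since real specimens with few copies also amplify sporadically. Don't subtract the background or tighten the Cq cutoff, and fix these rules before looking at study groups.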